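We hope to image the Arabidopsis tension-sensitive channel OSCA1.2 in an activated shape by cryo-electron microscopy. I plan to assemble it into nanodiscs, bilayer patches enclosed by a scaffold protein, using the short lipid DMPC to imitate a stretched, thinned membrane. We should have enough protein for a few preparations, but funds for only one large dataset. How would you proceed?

The usual approach is to pick a lipid by the thickness of its ordinary membranes, but that can mispredict a protein's shape in a disc. The E. coli tension-gated channel MscL stays closed in DMPC or DOPC nanodiscs, yet flattens and partly expands with longer, saturated DSPC. Whether OSCA1.2 follows suit is an open question. If it does, your only dataset would show a resting channel.

Divide your protein among DMPC, DSPC and DOPC, the last as a candidate resting control. Use a scaffold large enough for your channel, and keep the other assembly conditions identical. Record a short session on each, then compare averaged side views for the height and width of the membrane-spanning region. Check them against a resting structure too, making preliminary maps if the differences are subtle.

If the averages are blurry or every sample looks distorted, examine disc quality. If all look resting, try withdrawing lipid with cyclodextrin and screen again. Spend the large dataset on whichever well-formed preparation clearly departs from the resting shape.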